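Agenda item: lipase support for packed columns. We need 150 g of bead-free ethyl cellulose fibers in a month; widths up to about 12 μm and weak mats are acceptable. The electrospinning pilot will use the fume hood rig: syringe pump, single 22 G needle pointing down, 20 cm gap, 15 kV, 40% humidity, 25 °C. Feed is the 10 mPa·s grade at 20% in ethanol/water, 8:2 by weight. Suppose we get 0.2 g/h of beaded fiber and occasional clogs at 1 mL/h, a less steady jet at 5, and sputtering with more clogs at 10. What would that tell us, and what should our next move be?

At 0.2 g/h, even a month of continuous spinning gives only 144 g, all of it beaded. Your feed carries roughly 0.18 g of polymer per mL, so collection at 1 mL/h would already be essentially complete. Adjusting voltage or humidity might remove the beads, but you would still need to get about 850 mL through the rig.

The natural reading of the poorer runs at 5 and 10 mL/h is that the needle has reached its limit, and that you need a new solvent or more needles. Those runs could be perfectly reproducible and still send you into weeks of needless development, because they only describe the low end of the pump's range.

Consider why this feed would clog. Undissolved lumps are possible, but ethanol evaporating from the tip seems likelier. That both concentrates the ethyl cellulose and enriches the liquid in water, a nonsolvent. A skin forms, pressure builds, and the tip sputters. Even at 10 mL/h, a droplet of a few microliters takes about a second to be replaced, which may be long enough to skin over. At 100 mL/h it takes about a tenth of that, and with the needle pointing down, fresh solution may carry material away before it sets. Adding slow needles would just multiply the clogging tips.

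Much faster feeding would probably give thick, poorly drawn fibers, but you can accept 12 μm and weak mats. The real risk is that the liquid drips or lands wet after only 20 cm. I can't tell whether a stable window exists, but finding out takes an afternoon, and success at 50 to 100 mL/h would mean roughly 9 to 17 hours of production.

So keep the feed and rig, and try short runs at 25, 50, 100 and 150 mL/h, each from a clean tip. Confirm first that extraction and grounding are adequate for the extra ethanol vapor. If microscopy shows separate, bead-free fibers within your width limit, produce at that setting. If every rate clogs or lands wet, move to solution blow spinning.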